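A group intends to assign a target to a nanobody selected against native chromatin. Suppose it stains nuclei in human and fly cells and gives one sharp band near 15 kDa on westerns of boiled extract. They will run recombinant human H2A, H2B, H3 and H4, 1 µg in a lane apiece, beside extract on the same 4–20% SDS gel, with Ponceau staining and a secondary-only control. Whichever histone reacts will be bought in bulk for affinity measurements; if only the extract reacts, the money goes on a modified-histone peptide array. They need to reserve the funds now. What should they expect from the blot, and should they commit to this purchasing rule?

A sharp band near 15 kDa and nuclear staining in both human and fly cells fit a conserved core histone. One microgram per lane is ample, Ponceau will reveal failed transfer, and the secondary-only control covers detection artefacts. Human recombinant sequences are appropriate because human cells stain.

Assigning a target from single-protein lanes works for antibodies raised against peptides or denatured proteins, whose epitopes lie within one chain. This nanobody was selected on native chromatin, where H2A is folded with H2B and H3 with H4. Nanobodies often recognise folded surfaces, and a prominent exposed surface of the nucleosome, the acidic patch, is built from both H2A and H2B.

Reactivity with boiled extract might seem to exclude such an epitope, but that holds only if the band contains one protein that stays unfolded. H2A and H2B are both about 14 kDa and can overlap on a 4–20% gradient gel. As SDS is removed during transfer and washing, these abundant neighbours may partly refold together on the membrane. A single sharp band could thus mark the zone where two partners meet. Loading each histone in its own lane removes that opportunity.

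Four blank recombinant lanes beside a positive extract lane are consequently a serious possibility even if no modification is involved. A linear epitope or a conserved modification remains possible, but the proposed blot cannot distinguish a modification from a missing partner. The rule would then spend the money on short peptides that cannot present a two-chain surface. Mixed lanes would address this with proteins already in hand, H2A with H2B being the likelier pair because H3 and H4 separate more widely.

The group should reserve the funds without committing to the present rule, and add an H2A plus H2B lane and an H3 plus H4 lane to the same gel. If a single histone reacts, they should buy it. If only a mixture reacts, they should buy that assembled complex. If only the extract reacts even then, the peptide array becomes a reasonable, though still uncertain, purchase.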